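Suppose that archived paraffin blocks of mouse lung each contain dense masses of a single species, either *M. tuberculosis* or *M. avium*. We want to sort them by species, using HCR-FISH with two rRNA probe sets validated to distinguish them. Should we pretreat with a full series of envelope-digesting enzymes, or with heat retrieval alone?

Cross-hybridization is the obvious concern, but the probes are validated against it.

A subtler one is that they must cross a dense wall, and targets left unreached go uncounted. The mycobacterial capsule and mycolic acids probably hide much scarce mRNA in this way. Laboratories report mixed results, so anyone seeking such mRNA should test whether stripping those layers, before lysozyme and heat, improves detection of a known transcript.

Some bacilli may well stay dark here too. However, that misleads only when the answer depends on a count or an absence. Each block holds masses of one species, so the cells that stain identify those that don't. Retrieval gives usable rRNA labeling in *M. tuberculosis*, and probably in *M. avium* too, which your first slides should check. Choose retrieval alone, in Tris-EDTA at 95°C for 15 minutes, and assign each block by the probe that lights up.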